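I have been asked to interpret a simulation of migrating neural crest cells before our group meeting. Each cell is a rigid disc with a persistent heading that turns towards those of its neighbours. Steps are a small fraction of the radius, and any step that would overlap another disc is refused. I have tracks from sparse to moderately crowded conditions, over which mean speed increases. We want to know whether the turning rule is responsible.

A hurried answer would credit the turning rule without ever switching it off. It would be equally hasty to dismiss the rise as cells leaking through each other. That happens in Potts models, where a driven cell is a set of pixels that can separate and pass a neighbour. These cells are rigid discs taking tiny steps with overlap forbidden. They can neither split nor cross, so I have no connectivity to enforce, and the ordinary comparison will do.

I will run the same densities with and without turning, using several seeds, dropping the initial transient and keeping the sampling interval fixed. Alongside speed, I will measure neighbour alignment and the correlation of unit headings, ⟨e(t)·e(t+τ)⟩. Fitting φ·exp(−τ/τp) beyond lag zero, and checking the fit, will give the persistence time.

If the rise disappears without turning, I will attribute it to alignment in this model. Otherwise I will test the remaining rules individually. Showing that real neural crest cells work this way would still take experiments.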